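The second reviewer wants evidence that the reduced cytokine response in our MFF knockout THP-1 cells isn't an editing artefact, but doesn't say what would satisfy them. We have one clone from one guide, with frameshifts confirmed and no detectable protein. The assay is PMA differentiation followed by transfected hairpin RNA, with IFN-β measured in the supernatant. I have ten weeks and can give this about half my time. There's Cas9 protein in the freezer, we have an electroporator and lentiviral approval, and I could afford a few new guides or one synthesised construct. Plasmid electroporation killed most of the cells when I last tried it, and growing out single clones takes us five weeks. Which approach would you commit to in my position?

I'd commit to two new guides, delivered separately as Cas9 ribonucleoproteins and assayed as bulk pools. Reproducing the defect this way addresses both off-target editing and clonal variation without another round of cloning, and THP-1 cells tolerate ribonucleoproteins much better than plasmid DNA.

1. In weeks 1 and 2, order guides against exons shared by the MFF isoforms, plus a non-targeting control.
2. In weeks 3 to 5, electroporate, expand and blot. You need protein loss of around 80% or better.
3. In weeks 6 to 8, run three independent differentiations alongside your clone and parentals. Include mock transfection to catch baseline activation, and check viability and adherent cell number. Collect early supernatants too, since late sampling can hide the defect. That leaves two weeks spare.

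Lentiviral rescue is the fallback if editing is poor, because a failure would be hard to interpret. In fibroblasts, stably expressed wild-type Mff can become excessively phosphorylated at its AMPK site and fail to restore IFN-β. That may not hold in THP-1, but I'd spend your one construct on the non-phosphorylatable mutant (your isoform's equivalent of mouse S146A), accepting that it escapes AMPK control.

Use an untagged isoform expressed in THP-1, with silent changes at the guide site and a modest promoter such as PGK. Transduce knockout and parental cells with MFF or empty vector at several doses, spinning at about 800 g for 60 to 90 minutes with 4 to 8 µg/ml polybrene. Select after 48 to 72 hours, typically with 0.5 to 1 µg/ml puromycin after a kill curve. Choose the pool closest to endogenous expression and rest it off antibiotic before PMA.

If you have any original guide left, make a pool with it while waiting. It won't exclude off-target effects, but it gives you a cheap early warning of a peculiar clone. If well-depleted pools respond normally, I'd revise the claim.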